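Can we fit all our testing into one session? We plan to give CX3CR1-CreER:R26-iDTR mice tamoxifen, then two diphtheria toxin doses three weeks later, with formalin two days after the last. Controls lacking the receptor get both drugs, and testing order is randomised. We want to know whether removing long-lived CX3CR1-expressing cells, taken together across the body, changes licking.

Reply. Nonspecific drug effects would be most reviewers' first question, but your controls receive both drugs.

Targeting by a single marker also invites mistaken identity, since several populations may carry it while one gets the credit. Marrow precursors that share dendritic cell markers, for instance, inflate the antigen uptake attributed to dendritic cells.

Your toxin will indeed remove dorsal root ganglion macrophages along with microglia. A claim about microglia would need day-3 testing, after those macrophages recover, and staining to show selectivity. But you are asking about long-lived CX3CR1 cells collectively, and both populations belong in that group, so nothing is misattributed. Keep the single day-2 session, when both are depleted, and compare the groups as planned.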